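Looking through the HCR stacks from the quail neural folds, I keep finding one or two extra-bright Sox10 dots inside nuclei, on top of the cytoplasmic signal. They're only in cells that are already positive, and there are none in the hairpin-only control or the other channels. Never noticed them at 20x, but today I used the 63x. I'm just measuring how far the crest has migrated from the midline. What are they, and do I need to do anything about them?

Those are almost certainly nascent transcripts at the Sox10 loci. An actively transcribed gene holds many RNAs in one place, so it looks brighter than a single cytoplasmic mRNA. You see one or two depending on how many alleles are firing, and occasionally a close doublet after replication. Their restriction to positive cells and your clean controls both fit, and the 63x simply resolves what the 20x blurred into the surrounding signal.

You don't need to do anything about them, as they don't change which cells are positive or where those cells sit. Carry on measuring from the midline, comparing embryos at the same somite stage and axial level. The 20x is fine for that, and more likely to fit the midline and migration front in one field.

If you outline the crest by automatic thresholding, check that the bright dots aren't pushing the cutoff up and losing dim cells at the leading edge. Set it on the cytoplasmic signal, even if that means letting the dots saturate in the display.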